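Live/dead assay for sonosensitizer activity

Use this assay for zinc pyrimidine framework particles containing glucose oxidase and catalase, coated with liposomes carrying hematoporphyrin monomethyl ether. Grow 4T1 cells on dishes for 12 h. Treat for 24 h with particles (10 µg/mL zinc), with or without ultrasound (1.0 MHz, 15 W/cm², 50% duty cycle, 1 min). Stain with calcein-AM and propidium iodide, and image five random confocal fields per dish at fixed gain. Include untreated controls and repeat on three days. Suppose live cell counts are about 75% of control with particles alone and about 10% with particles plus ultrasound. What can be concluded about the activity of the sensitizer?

My first thought is that a fall from 75% to 10% looks like sensitization, but that comparison assumes the ultrasound is nearly harmless by itself. No dish here receives ultrasound without particles, so I need to consider the dose.

Sonodynamic experiments on cultured cells usually use roughly 0.5 to 3 W/cm². At 15 W/cm², I estimate a pressure amplitude of roughly 0.7 MPa, enough to make cavitation likely in ordinary gas-containing medium, particularly with reflections in a dish. The exposure also delivers about 450 J/cm², so even partial absorption by the plastic could heat the monolayer appreciably. Cells could be ruptured or stripped off, and detached cells would lower the live count without appearing as red nuclei. Ultrasound would need to remove about 87% of the remaining cells to explain the whole drop, which is plausible at this intensity.

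I also wonder whether ultrasound makes the rest of the particle more toxic by permeabilizing membranes and releasing zinc and glucose oxidase. The particles already cost a quarter of the cells, so this could contribute without any porphyrin chemistry.

I can conclude that the combined treatment greatly reduces attached live cells, but I cannot attribute that to the sensitizer, and I expect substantial loss from ultrasound alone. I would first check whether 15 was meant to be 1.5 W/cm², then find an intensity that spares particle-free cells, monitoring temperature and detachment. At that setting, extra killing over porphyrin-free particles plus ultrasound, reduced by a singlet oxygen scavenger, would support sonosensitizer activity.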